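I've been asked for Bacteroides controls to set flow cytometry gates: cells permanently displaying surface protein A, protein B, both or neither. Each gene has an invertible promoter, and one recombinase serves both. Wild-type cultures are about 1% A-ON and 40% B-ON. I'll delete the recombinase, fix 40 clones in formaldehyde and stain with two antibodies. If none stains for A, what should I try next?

I'd be hunting for a minority state after removing the only way into it. Clones made like that can only repeat their founders, who mostly belong to the majority.

Even 40 independent deletants would all be A-OFF about two times in three. I could waste weeks blaming the antibody or fixative for cells that make no A.

Once orientation PCR confirms that they're OFF, I'll put the recombinase back into one deletant on a replicating shuttle plasmid. That can lift the natural bias, possibly by raising expression. When PCR shows both orientations of both promoters in quantity, I'll passage several cultures without antibiotic and pick sensitive clones, now locked again. About 30 should reveal any combination present at 10%. I'll verify plasmid loss and stable orientations before using them to set gates.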